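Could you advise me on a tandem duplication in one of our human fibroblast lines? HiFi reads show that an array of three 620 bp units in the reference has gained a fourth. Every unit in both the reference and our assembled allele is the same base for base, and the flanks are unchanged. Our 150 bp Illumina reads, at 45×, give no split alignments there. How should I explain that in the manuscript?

Report that split reads of this length cannot reveal the extra copy, and rest the call on the spanning HiFi reads. That explanation is unsafe when the junction sequence is unexamined, because many unsupported duplications have distinctive junctions that few error-free Illumina reads cross. You, however, have already established that an exact 620 bp unit was added to an exact array. Every 150 bp stretch of your allele therefore occurs in the reference, and even flawless reads would align in one piece. You need no further junction analysis.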